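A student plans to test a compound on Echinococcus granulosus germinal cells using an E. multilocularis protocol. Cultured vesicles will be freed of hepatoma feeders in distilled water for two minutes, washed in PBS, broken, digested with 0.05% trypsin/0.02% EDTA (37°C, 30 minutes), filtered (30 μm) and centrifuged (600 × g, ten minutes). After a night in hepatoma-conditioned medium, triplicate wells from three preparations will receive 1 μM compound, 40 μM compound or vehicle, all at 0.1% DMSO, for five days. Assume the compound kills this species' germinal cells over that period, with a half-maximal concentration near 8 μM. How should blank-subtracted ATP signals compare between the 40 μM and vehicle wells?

ATP signal tracks the number of living cells. During preparation, the vesicle's laminated layer and the brevity of the water rinse protect the germinal cells while exposed feeders lyse. Could breakage and trypsin leave nothing alive to test? That would require near-total killing, which is unlikely with this mild digestion in two species with such similar germinal tissue. Any cells lost are lost equally from treated and vehicle wells, and their ATP decays long before the reading.

The 40 μM wells should therefore give a much lower signal than vehicle in all three preparations. At five times the half-maximal concentration, a simple dose-response curve predicts roughly 15–20% of the vehicle signal, and a steeper curve predicts less.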